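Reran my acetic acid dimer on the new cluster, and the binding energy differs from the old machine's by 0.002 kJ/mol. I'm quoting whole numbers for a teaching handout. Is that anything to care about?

No, 0.002 kJ/mol is ordinary numerical noise from different libraries, parallel arithmetic or convergence details. It is far below both your rounding and the method's error, which is typically a few kJ/mol. Quote your whole number and carry on with the new cluster.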